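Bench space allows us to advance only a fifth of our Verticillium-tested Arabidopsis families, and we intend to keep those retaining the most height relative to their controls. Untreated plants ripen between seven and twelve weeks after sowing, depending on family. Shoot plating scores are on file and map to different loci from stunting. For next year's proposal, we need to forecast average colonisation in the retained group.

The five-week spread in ripening could connect these traits despite their separate loci. Standardise relative height H, colonisation C and control ripening time D. Write H = aD + e and C = bD + f, where a = r(H,D) and b = r(C,D). Uncorrelated residuals give r(H,C) = ab.

Assuming normality, the top fifth averages H = 1.4, so colonisation shifts by 1.4ab standard deviations. If slow families are more stunted and less colonised, ab is positive, and 0.3 would mean colonisation rising about 0.4 standard deviations. Estimate both coefficients, check against your plating scores, and select on colonisation too.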